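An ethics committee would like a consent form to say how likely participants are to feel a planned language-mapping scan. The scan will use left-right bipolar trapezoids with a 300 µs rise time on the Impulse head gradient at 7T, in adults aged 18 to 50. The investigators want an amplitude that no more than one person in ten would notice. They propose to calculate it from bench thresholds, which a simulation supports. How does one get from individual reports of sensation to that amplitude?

The readout is on the left-right axis, where this coil's bench and simulated thresholds are misleading. In the scanner, the face is stimulated at roughly 40% below the bench value at this rise time, although y and z roughly agree. The cause is unresolved, so a corrected bench curve is no dependable starting point. The derivation needs scanner data.

Each person has a threshold T and reports sensation when the amplitude G reaches it. The fraction who feel a scan is therefore the fraction with T at or below G. Individual thresholds vary more than twofold, so this fraction rises gradually with G.

Two variables shift the curve. Thresholds increase with age a, and they increase by about 20 mT/m per centimeter of footward offset d. Approximating the spread as logistic gives the probability p of sensation:

ln[p/(1 − p)] = b0 + b1·G + b2·a + b3·d.

To estimate the coefficients, recruit people aged 18 to 50 and use the real RF coil at deepest insertion. Measure d from the glabella and isocenter on localizers, and repeat 2 cm footward. At 300 µs and neighboring rise times, raise G in 20 mT/m steps to first sensation, then refine in 2 mT/m steps. Fit each rise time separately. Anyone who feels nothing at the hardware limit stays in as a negative response, because removing such people would discard the highest thresholds.

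Solving for amplitude gives

G = (ln[p/(1 − p)] − b0 − b2·a − b3·d)/b1.

At the median the logarithm is zero, and half of people feel the scan. For one in ten it is ln(1/9), or about −2.20. Evaluate G for the youngest age and the deepest position to be used.

Base the protocol and consent form on that amplitude. If it is too low for the scan, move the head 2 cm footward, gaining about 40 mT/m at some cost in lower-brain resolution.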